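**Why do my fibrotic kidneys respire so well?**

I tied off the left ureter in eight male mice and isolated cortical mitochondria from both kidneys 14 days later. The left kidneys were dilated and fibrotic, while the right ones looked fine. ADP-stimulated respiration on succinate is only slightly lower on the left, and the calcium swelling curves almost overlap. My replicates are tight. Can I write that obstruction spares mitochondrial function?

**Best answer**

Most people would run a paired test and take the right kidney as normal. However, that kidney carries extra filtration and shares the injured animal's blood, and by day 14 its mitochondria can be substantially impaired too. Pairing cancels whatever the sides share:

Left − right = (left − sham) − (right − sham).

Tight replicates cannot recover that loss. You need a new cohort with concurrent sham-operated mice.

1. Process sham, right and left kidneys together at equal protein concentration.
2. Test both succinate plus rotenone and pyruvate plus malate, since one can look normal while the other is impaired.
3. Report absolute absorbance at 520 nm alongside (initial − final)/initial. Normalized curves hide baseline differences.
4. Estimate all three contrasts with confidence intervals, pairing within mice. For each endpoint, call the right kidney normal only if its interval against sham excludes a meaningful difference.

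For now, write: "We detected no difference between kidneys. This design cannot distinguish no effect from a bilateral effect."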